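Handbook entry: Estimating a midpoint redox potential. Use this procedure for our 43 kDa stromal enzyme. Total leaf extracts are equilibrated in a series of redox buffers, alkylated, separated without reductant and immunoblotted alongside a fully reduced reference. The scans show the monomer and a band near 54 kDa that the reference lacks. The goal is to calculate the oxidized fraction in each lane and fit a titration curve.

1. Test unreduced knockout extract before counting the upper band as oxidized enzyme. The abundant Rubisco large subunit runs there and can give more nonspecific signal without reductant, so a reduced reference cannot establish specificity.
2. Overlay a total protein stain, because matching Rubisco's position and shape suggests background. Evidence for this effect is sparse, so check each antibody.
3. If the band persists in the knockout, exclude it or deplete Rubisco and repeat. Otherwise, the curve could describe background.
4. Fit only bands shown to contain the enzyme, since the midpoint depends on those assignments.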